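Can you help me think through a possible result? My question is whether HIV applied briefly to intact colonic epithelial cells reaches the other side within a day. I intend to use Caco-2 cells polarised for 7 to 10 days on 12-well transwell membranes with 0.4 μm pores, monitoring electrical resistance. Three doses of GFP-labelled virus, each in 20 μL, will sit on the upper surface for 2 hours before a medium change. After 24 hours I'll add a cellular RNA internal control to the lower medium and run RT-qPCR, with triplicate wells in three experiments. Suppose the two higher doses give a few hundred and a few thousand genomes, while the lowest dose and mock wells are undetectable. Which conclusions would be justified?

You could conclude that, after a two-hour exposure, HIV measured as viral RNA reaches the basolateral side of these monolayers within a day, and that more arrives at higher doses. That holds provided resistance stays at its polarised level, as your monitoring will show.

The negative mock wells argue against contamination or background amplification, and the internal control shows that extraction and amplification worked in the negative samples. Agreement across three experiments would make an occasional faulty insert an unlikely explanation.

The support membrane might hold back some virus, but would that change the answer? HIV particles are roughly 0.1 to 0.15 μm across, so they fit through 0.4 μm pores. Some may stick to the filter, but every dose meets the same filter, and such losses can only lower the count. They cannot create a positive signal. Retention would matter for an absolute transport rate, whereas you are asking whether any virus arrives, and you would have detected it despite those losses.

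Report the few hundred and few thousand genomes as the amounts recovered in the lower chamber, and describe the lowest dose as below detection, which does not establish a threshold for crossing. The route taken and the infectivity of the recovered material are separate questions. For the one you asked, the answer would be yes at the two higher doses.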